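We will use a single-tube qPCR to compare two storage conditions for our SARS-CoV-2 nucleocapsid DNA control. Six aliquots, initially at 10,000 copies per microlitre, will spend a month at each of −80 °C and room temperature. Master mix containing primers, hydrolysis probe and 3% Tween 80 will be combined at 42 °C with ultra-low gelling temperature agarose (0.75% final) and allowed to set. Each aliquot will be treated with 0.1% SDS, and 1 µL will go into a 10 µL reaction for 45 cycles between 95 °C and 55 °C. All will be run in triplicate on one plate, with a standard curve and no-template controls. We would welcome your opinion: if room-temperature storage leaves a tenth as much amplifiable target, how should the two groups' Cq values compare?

My first question is whether the agarose could slow the reaction by restricting diffusion or inhibiting the polymerase. Ultra-low gelling agarose melts during the first denaturation and resets only well below 55 °C, so it stays liquid throughout cycling. At 0.75%, it should offer little obstacle to primers, probe or enzyme. Any modest delay would also apply to both groups and largely cancel. To spoil the comparison, it would have to push the weaker samples close to the detection limit, yet they would still supply roughly 1,000 copies per reaction, against 10,000 for the frozen ones, before any small dilution by the SDS. That is a wide margin with 45 cycles.

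I also wonder about the SDS, because the roughly 0.01% carried into the reaction can inhibit unprotected Taq. Here, however, Tween 80 is present in an excess of a few hundredfold by weight and should take it up into mixed micelles. Both groups receive the same amount, so residual inhibition would matter mainly through amplification efficiency, which standards prepared in the same mixture will measure. Even a fall from 100% to 90% efficiency would widen the gap by only about 0.3 cycles.

I therefore expect the room-temperature aliquots to have Cq values about 3.3 cycles higher than the −80 °C aliquots, since a tenfold loss takes log₂(10) extra doublings to make up. At 90% efficiency the difference would be about 3.6 cycles, and in general it should equal the magnitude of your standard curve's slope. Both groups should amplify comfortably, as a rough illustration at Cq 25 for the frozen aliquots and 28.3 for those kept at room temperature.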